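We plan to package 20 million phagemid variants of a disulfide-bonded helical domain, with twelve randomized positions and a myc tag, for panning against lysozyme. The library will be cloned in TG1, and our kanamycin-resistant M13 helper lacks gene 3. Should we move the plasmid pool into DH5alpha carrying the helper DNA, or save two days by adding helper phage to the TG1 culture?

Best answer: Ask whether the cells making your particles can also be infected by them. When they can, a harmful member of a mixed population need not stay in its own cell. It may reach the neighbours and drag down the output of the whole flask.

TG1 has F pili, which is how M13 gets in, and twelve randomized positions in a disulfide-bonded domain could well give variants that hurt the host. Superinfecting such a library can yield several logs less phage than the parent scaffold, leaving you too few copies of each clone to pan reliably. The evidence comes from one scaffold, and reinfection is only a possible explanation, but your library is small enough to survive a second electroporation with little loss.

Unless you know that this library superinfects well, take the DH5alpha route, since that strain is F-negative. Grow the TG1 library without helper, purify the plasmid pool, and electroporate it into cells that already carry the helper genome. Aim for 60 million transformants to keep about 95% of equally abundant clones. After recovery, grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Titer on TG1, expecting 10^10 to 10^11 ampicillin-resistant units per mL.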